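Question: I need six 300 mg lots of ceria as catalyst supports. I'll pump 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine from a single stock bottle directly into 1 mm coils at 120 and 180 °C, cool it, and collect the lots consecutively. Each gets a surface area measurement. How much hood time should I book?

Best answer: Variation between precursor preparations would normally be the concern, but your single stock removes it.

Your timetable assumes, though, that a fine tube stays open while a lone liquid precipitates inside it. Solids left behind in such a line narrow it and trap more. This ceria feed clogs heated tubing when run by itself, so any booking based on pump rate would leave you short of lots.

Add water as a carrier and let it boil, with no back-pressure regulator. The line then stays clear, apparently because steam sweeps the reacting droplets through. Combine 1.5 mL/min of water with 2 mL/min of precursor at a cold T-fitting, use 3 m for each of the three stages, and fix the outlet in a vented receiver behind the hood shield.

At roughly 16 mg/min of powder, you need about two hours of collection, plus setup. Long-term fouling is uncharacterized, so time and weigh each lot to confirm steady output.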